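An instrument that cannot tell a group from an individual undercounts, and assigns the whole group's contents to one member. In single-cell sequencing of mouse blood, for example, wells meant to hold one white cell often contain haemoglobin RNA. Small red cells probably ride along undetected, yet the well passes quality checks as one cell.

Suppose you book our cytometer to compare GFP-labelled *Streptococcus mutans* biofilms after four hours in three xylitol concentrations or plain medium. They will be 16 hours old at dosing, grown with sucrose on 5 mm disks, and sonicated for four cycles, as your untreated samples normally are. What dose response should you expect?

Each cytometer event, like each well, may include passengers. If xylitol adds passengers, expect fewer, brighter events, resembling cell loss combined with increased expression. Red cells betray themselves through a distinctive transcript, which allows statistical adjustment. Your passengers carry the same GFP, and gating out large events may remove the cells that responded most.

We therefore ask you to address this during preparation. Xylitol can make these films sonication-resistant in four hours, apparently through a lectin that secures cells to the matrix, so four cycles can leave large clumps. Pilot every dose, bracketing twelve cycles of 10 seconds on and 10 off, at full amplitude in an ice-cold cup horn, with 750 µl buffered saline per disk. Check clumping by microscopy, and check control viability and fluorescence. Bring all samples prepared with the shortest routine that disperses your most resistant group.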